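Measuring root length is meant to tell you how sensitive a seedling is to a drug. With rapamycin in agar, though, inhibition can wear off in a couple of days, perhaps through precipitation. A final measurement blends affected days with recovered ones and understates sensitivity.

A skin blot is meant to show that the antioxidant tempol reduces protein damage in mice. It does at half an hour, but by the next day the signal is back, possibly through fresh damage. Both methods fail when they treat something fleeting as permanent.

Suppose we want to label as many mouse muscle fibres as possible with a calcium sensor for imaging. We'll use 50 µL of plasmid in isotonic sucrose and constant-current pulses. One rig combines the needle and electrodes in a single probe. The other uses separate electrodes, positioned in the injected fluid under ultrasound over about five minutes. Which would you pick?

Ask what has to stay unchanged while we work. Anything imposed on living tissue is liable to be cleared or compensated for. Here sucrose suppresses conductance, as those drugs suppress growth and damage, and that suppression buys a stronger field. With ultrasound we'd aim beautifully at tissue that had already recovered, then blame the sensor for dim fibres.

Muscle erases about two fifths of the drop in one minute, probably by ion influx and dispersal, and expression roughly halves. By five minutes no drop remains. Pick the combined probe, have the stimulator armed with twice the baseline voltage available, and pulse the moment the fluid is in.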